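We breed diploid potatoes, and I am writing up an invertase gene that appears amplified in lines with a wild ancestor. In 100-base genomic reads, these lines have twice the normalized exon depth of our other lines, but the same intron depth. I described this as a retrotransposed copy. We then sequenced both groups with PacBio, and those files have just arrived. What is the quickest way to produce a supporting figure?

Plan a figure with three panels, and leave the caption open until you have seen them.

The first shows your short-read ratios. If the original locus is single-copy, an exon ratio R of 2 implies about 2R − 2 = 2 extra copies. It does not establish retrotransposition, because complete copies could have introns too different from the reference to attract short reads.

The second shows both groups' long reads after genomic alignment. If the excess now spans the introns, and variants are much denser there than in the exons, change your description to complete duplication.

The third shows a separate splice-aware alignment, using GMAP for example, of candidate long reads, including those previously clipped or unmapped. Reads passing straight from exon to exon would support your original interpretation. You need this panel because standard genomic settings can hide a true retrocopy.

Experience with these artifacts is limited to one fish group, so confirm that your structure fits all the alignments and appears in other amplified lines. If neither alignment resolves it, report amplified exons and give both explanations.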